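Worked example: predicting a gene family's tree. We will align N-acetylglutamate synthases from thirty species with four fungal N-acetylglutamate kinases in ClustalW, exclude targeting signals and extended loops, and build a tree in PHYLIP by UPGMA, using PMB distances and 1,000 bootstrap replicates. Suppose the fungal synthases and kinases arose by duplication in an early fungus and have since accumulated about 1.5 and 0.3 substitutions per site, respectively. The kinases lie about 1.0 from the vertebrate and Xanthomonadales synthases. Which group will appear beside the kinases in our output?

At the moment of duplication, the two fungal copies are identical. Over subsequent generations, the kinase remains tightly constrained and collects only 0.3 substitutions per site, while the synthase collects 1.5. By the time they are sequenced, these true sisters are about 1.8 apart. The kinase is only 1.0 from the vertebrate and Xanthomonadales synthases, whereas the fungal synthase is about 1.0 − 0.3 + 1.5 = 2.2 from them.

The main risk is that UPGMA joins the closest clusters first, which recovers ancestry only when rates are roughly equal. For the fungal pair to join first, the synthase would need to have accumulated fewer than about 0.7 substitutions per site. It has more than twice that.

Trimming loops or underestimating multiple substitutions could shrink the larger distance, but it would have to fall by nearly half while the smaller one stayed put, which is unlikely. PMB corrects for repeated substitutions without equalizing lineage rates. Bootstrap samples retain the same rate imbalance, so they can support the wrong grouping strongly.

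The kinases will therefore appear beside the vertebrate and Xanthomonadales synthases, probably with high bootstrap support, joining at a node height of about 0.5. The fungal synthases will fall farther out, concealing the fungal duplication. Recovering that history calls for a method that allows unequal rates, such as maximum likelihood in PROML or neighbour joining, with a suitable outgroup and attention to the long fungal synthase branch.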